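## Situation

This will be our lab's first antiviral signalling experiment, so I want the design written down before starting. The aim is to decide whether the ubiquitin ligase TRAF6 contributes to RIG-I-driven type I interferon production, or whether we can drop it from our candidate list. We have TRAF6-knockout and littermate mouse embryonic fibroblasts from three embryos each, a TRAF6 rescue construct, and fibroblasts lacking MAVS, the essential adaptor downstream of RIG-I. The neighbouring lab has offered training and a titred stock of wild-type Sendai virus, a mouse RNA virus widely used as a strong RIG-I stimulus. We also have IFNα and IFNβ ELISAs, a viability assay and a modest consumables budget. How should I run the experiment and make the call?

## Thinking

The natural design is to infect knockout and littermate cells with Sendai and compare interferon, so let's ask what could make us drop TRAF6 wrongly. Embryo variation could, but you have three per genotype and a rescue construct. Signalling through an unrelated pathway would show up in the MAVS knockout, and differential death in the viability assay. Those are covered.

What about the virus itself? I know from Sendai biology that its C and V proteins antagonise interferon induction and signalling, and that its reputation as a strong stimulus depends largely on defective genomes, which an infectious titre doesn't measure. A stock poor in these could hold both genotypes at a similarly low output. A rich one might drive MAVS hard enough for other TRAFs to cover the loss. Either way, knockout could match littermate while the MAVS control looked perfect, and rescue would have nothing to restore. Changing the dose helps with saturation, but leaves the antagonists in place.

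That risk survives, and it bears directly on your decision. We need a stimulus without viral proteins, so I'd spend the money on a short 5′-triphosphate double-stranded RNA.

Take the training, and use littermate cells to find a low and a near-maximal RNA dose. Then give all six lines and the MAVS knockout those doses, transfection reagent alone, Sendai or mock infection. Collect supernatants at about 8 and 24 hours and measure viability. Read IFNβ first, saving IFNα for the late samples. Repeat on three days, treating the embryo as the biological replicate, and follow any deficit with rescue against empty vector.

Keep TRAF6 if either stimulus gives a reproducible, rescuable deficit in healthy cells. Drop it as a nonredundant contributor in fibroblasts only if the RNA gives a solid, MAVS-dependent, unsaturated response and the confidence interval excludes a loss you would care about, say twofold. A wide interval leaves it on the list.

I can't tell whether your stock would mask an effect, but I'm confident that a negative result with wild-type Sendai alone shouldn't eliminate TRAF6.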